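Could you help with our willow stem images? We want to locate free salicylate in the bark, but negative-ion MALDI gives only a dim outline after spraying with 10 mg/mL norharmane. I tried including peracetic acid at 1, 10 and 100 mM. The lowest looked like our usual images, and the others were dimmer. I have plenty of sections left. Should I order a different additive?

Try the gap between 1 and 10 mM first. In animal tissue, the benefit sits near 5 mM and reverses by 10 mM, so tenfold jumps miss it. Willow may differ and needs its own check.

Dry matching salicylate spots onto bark sections in triplicate, then apply matrix with 0, 2, 3.5, 5 or 7 mM peracetic acid. Compare m/z 137.02 intensities against the zero. Put those sections under a polarizing microscope too, since stronger signal goes with smaller, more regular crystals. Keep the level that clearly improves both, and go lower if two tie.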